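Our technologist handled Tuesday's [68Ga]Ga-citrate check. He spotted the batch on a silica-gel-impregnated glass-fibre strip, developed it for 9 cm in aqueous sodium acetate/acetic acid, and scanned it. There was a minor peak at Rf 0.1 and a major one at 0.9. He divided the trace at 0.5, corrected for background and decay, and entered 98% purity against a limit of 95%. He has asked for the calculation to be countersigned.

The calculation is right and can be signed. The question with an aqueous acetate run is whether any free gallium has travelled with the product. That can occur on cellulose paper, where free gallium may form one peak around Rf 0.2 and another around 0.95. The latter is concealed by gallium citrate and inflates the result.

He used silica gel on glass fibre, which is iTLC-SG. In the same kind of buffer, this support retains free gallium near 0.1 and carries the citrate to about 0.9. His boundary falls between them, so 100 × product counts / total counts is the purity. The entry of 98% passes, with no adjustment or repeat in another solvent.

The rest of the record is completed as usual. Migration is not identical in every laboratory, so check that the eluate control on file shows just one peak near the origin. The normal second strip, run in acid-citrate-dextrose solution A, gives colloid from the share at its origin. Any colloid is already within his 2% impurity.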